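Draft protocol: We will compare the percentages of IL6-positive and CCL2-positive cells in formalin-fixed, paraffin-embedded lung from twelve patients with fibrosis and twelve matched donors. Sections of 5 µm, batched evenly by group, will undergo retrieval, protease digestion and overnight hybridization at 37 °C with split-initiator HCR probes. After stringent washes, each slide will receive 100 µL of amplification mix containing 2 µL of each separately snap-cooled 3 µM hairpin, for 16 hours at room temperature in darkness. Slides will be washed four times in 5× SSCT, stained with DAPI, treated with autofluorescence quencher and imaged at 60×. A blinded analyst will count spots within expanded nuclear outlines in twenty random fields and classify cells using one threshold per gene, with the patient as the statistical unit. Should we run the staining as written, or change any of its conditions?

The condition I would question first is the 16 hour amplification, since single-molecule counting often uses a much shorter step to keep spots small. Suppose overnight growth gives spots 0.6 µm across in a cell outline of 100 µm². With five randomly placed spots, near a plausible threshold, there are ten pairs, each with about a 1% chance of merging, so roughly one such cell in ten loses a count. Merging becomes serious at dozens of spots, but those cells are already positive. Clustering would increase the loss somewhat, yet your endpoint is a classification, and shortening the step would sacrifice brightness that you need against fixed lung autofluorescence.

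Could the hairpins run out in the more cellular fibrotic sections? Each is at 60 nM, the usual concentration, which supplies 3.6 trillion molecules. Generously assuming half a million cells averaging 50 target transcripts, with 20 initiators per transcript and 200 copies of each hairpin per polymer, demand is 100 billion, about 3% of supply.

What is the other 97% doing for sixteen hours? On those rough assumptions, trillions of fluorescent molecules sit on the section with no target to serve. If even a small fraction stuck or polymerized there, it could add spots and push cells over a low IL6 threshold, perhaps unequally in scar and normal lung. The estimate does not show that this happens. Nor does it show that you can safely use less, because polymer growth depends on concentration as well as total supply.

Here I have to rely on a small amount of experimental data from fixed tissue, since no sum provides it. A tenth of the usual hairpin concentration can yield spots good enough to classify cells after overnight amplification, apparently with less nonspecific signal. The gain is not well quantified and may vary with the tissue.

Change the hairpin concentration, then, and keep the overnight step. On adjacent sections from a fibrotic and a donor block, try 6, 20 and 60 nM, which take 0.2, about 0.67 and 2 µL of each stock per 100 µL, with a no-probe partner for each. Use the lowest concentration that preserves clearly positive cells for all 24 subjects. Include a housekeeping probe for each block, so that poor RNA preservation is not read as low expression.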